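**Handout: choosing a comparison**

Can a binding test miss something that you put there yourself? Spot a lipid on a membrane, coat the membrane with blocking protein, and a known partner of that lipid may scarcely bind. One unproven explanation is that the large blocker buries the lipid's small head group.

Whatever the assay, a blank result may mean that the target was inaccessible.

**Exercise**

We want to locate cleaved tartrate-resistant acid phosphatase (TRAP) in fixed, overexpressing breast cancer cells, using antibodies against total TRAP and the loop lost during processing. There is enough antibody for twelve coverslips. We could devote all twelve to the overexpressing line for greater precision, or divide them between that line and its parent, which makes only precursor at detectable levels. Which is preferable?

**Solution**

Both designs locate one form by where a probe fails to bind. If the probe's site is sometimes buried, this introduces a bias that replication cannot reduce.

The loop stands in for the head group, and a fold or cellular partner for the blocker. Precursor hidden in this way would be added to the cleaved pool. Changing the order of blocking helps with lipids, but wouldn't be expected to lift a cover that arises inside the cell.

Divide the coverslips. Vesicles that stain for total TRAP but not its loop are found even in cells without detectable cleavage, so they may contain masked precursor. Verify the parent's status on a reducing blot, then prepare two coverslips from each of three independent cultures per line. Keep staining and imaging identical, and compare how much more punctate the total stain is than the loop stain. A gap found only with cleavage supports the assignment, pending a blot of isolated vesicles. If the parent also has the gap, report that the vesicles could hold cleaved TRAP, masked precursor or both.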